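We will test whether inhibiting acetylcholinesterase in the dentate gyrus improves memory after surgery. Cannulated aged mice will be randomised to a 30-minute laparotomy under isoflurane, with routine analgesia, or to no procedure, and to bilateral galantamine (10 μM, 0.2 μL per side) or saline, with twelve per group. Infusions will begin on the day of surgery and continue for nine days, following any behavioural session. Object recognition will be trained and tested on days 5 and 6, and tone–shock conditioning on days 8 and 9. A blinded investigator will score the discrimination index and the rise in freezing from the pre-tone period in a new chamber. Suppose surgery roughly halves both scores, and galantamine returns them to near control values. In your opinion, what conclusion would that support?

Altered movement could distort both tasks, since laparotomy can reduce activity and cholinergic drugs can affect exploration. However, the discrimination index normalises for total exploration, and subtracting pre-tone freezing largely removes general immobility. Halving both scores would require gross inactivity or near-ceiling baseline freezing, which is unlikely five to nine days later, when isoflurane and routine analgesia have worn off. Infusions follow behaviour, so testing occurs roughly a day after the last dose.

Cannulas, restraint and repeated saline delivery can cause stress or local injury, but all groups share them, so they cannot readily explain the rescue.

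Galantamine could also act beyond its intended target. Each side receives only 2 pmol, making systemic effects negligible, although spread into adjacent hippocampus is plausible. It may also modulate nicotinic receptors, which limits the mechanistic claim without undermining the benefit.

The result would support the conclusion that galantamine delivered to the dentate gyrus largely offsets postoperative deficits in object recognition and cued fear memory in aged mice, consistent with acetylcholinesterase inhibition. A smaller benefit in unoperated mice would suggest a preferential postoperative effect, whereas an equal benefit would indicate general enhancement. Neither would prove that surgery caused a local acetylcholine deficit.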